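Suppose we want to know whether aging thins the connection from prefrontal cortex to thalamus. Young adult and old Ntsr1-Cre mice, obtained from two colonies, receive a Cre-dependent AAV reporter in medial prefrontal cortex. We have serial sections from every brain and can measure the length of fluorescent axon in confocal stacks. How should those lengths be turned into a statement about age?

Establish which cells each colony labels, and measure both nucleus accumbens and thalamus, before comparing ages. The reason follows from how the signal arises.

A neuron contributes only if it takes up virus and expresses Cre. Approximately, then,

L(t) = d × Σ N(c) × a(c,t),

where L(t) is measured length in target t, d is the fraction detected, N(c) counts labeled cells of class c, and a(c,t) is their mean axon length in the sampled target. Our question concerns a, but d and N also change L.

1. Confirm each founder line, because N could differ drastically. Prefrontal results vary between labs. GN220 can label relatively few accumbens-projecting layer 5a cells and none in layer 6, whereas a line listed as GN209 can label mainly layer 6 corticothalamic cells plus scattered layer 5 cells. Founder line remains an untested explanation, so check your animals.
2. Estimate N by counting cells in counterstained layers. Calbindin marks 2/3, Ctip2 marks 5b and 6, and FoxP2 marks 6. The gap between calbindin and Ctip2 is 5a. Very small N can leave thalamus blank.
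3. Inject the same virus into motor cortex of separate mice. Conventional layer 6 labeling argues against faulty reagents.
4. Raise d by immunostaining the reporter.
5. Cover the possible targets by surveying the brain every 300 micrometers. Outline accumbens with calbindin and the ventral tegmental area with tyrosine hydroxylase.
6. Calculate density as L divided by imaged volume, then take target ratios within each mouse. Overall labeling efficiency roughly cancels, but the mixture of classes does not.
7. Verify the classes by retrograde tracing, since layer markers cannot establish targets.

If the colonies label different classes, a thalamic difference cannot be assigned to age. Repeat the comparison within one validated colony.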